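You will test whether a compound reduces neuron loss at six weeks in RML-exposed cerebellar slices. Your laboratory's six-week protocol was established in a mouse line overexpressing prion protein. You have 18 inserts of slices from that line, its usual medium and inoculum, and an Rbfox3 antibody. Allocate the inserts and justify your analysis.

Model answer: A single endpoint taken from a rapid model raises the possibility that slower tissue will be scored before it responds, making delay look like absence. This happens with wild-type CD1 slices, where prions plateau near day 77 but neuronal loss appears only from about day 140. Protection there must be compared on days 140–168.

That error requires tissue slower than the tissue that set the deadline. Here the line and conditions are the same, so the endpoint applies. I would assign six inserts each to mock, infected vehicle and infected compound groups, and harvest all at six weeks. Treating inserts as replicates, I would compare Rbfox3 area between the infected groups, with mocks as the baseline.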